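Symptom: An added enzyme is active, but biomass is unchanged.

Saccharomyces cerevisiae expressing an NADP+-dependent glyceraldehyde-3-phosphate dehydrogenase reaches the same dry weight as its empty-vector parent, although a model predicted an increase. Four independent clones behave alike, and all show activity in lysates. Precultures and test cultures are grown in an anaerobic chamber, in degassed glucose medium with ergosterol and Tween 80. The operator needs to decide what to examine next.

Diagnosis: In aerated cultures, an enzyme that supplies NADPH can raise reactive oxygen species enough to cancel its own benefit, particularly when the substrate inhibits respiration. That possibility calls for comparing both strains with and without an antioxidant. These cells, however, grow without oxygen from preculture onward, so there is none for stray electrons to reduce. Take the result at face value: the construct does not improve biomass under these conditions.

Action:

1. Check that the enzyme carries flux in living cells, using a suitable tracer experiment. Lysate activity shows only capacity.
2. Measure glucose consumed and ethanol and glycerol formed, then compare dry weight per gram of glucose.
3. Rerun the model with those measurements. Fermentation yields little ATP, so energy may limit growth before NADPH does.
4. If the enzyme carries flux and yield is unchanged, set it aside and investigate ATP supply or assimilation.

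If the process later moves into air, measure reactive oxygen species in both strains then, since laboratories disagree on whether extra NADPH raises or lowers them.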